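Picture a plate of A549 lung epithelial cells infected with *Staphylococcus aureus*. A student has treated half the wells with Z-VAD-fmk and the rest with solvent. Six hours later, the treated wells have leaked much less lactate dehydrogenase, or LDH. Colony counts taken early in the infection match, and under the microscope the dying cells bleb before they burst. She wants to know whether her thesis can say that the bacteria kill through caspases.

Ask yourselves whose proteases are in that well. You may remember that this drug hits host cathepsins and calpains. It also inhibits staphopain A, a cysteine protease that the bacterium secretes. Most early epithelial lysis can depend on that enzyme, so even partial inhibition might give an impressive rescue.

Her checks cannot detect this. Staphopain-driven death produces blebs and annexin V staining, and bacteria without the enzyme still invade, escape the phagosome and begin multiplying normally. Switching to E-64d leaves the same ambiguity, because E-64 inhibits staphopain A even more strongly.

So, first, always look up whether your microbe secretes enzymes of the class your drug attacks. Hers does.

Second, titrate the drug against the purified enzyme with a fluorogenic substrate, going below and above the working concentration. Run vehicle, no-enzyme and E-64 controls.

Third, and this deserves most of her effort, test drug against vehicle with wild-type, staphopain A-deficient and complemented strains. Subtract the matching uninfected readings, then calculate protection as 1 − (drug LDH / vehicle LDH). If the drug still protects against the mutant, it has another target. If protection disappears, it was blocking either staphopain or something downstream, such as caspases. Adding protease to the medium is no shortcut, since killing needs bacteria in the cytosol.

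Fourth, keep sampling until the mutant causes enough lysis to measure protection. Its killing is only delayed and may catch up by about ten hours.

Fifth, knock out the caspases, and film whether they become active before the membrane ruptures. Late activation does not establish cause.

The evidence for inhibition comes from purified enzyme, and these infection and knockout controls rest on reasoning. Caspases may still contribute. For now, her thesis should give the size and time of the LDH reduction, and say that it does not establish caspase dependence because the drug also inhibits staphopain A.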